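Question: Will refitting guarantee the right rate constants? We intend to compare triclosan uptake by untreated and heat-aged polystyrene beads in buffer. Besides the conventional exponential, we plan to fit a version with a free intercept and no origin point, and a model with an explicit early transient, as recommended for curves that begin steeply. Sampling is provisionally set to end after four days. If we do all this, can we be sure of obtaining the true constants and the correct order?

Answer: No, although it is the right course. A conventional fit through zero blends a fast rise with slower uptake, often giving about twice the slow-phase k and sometimes ten times it. Refitting tests whether your comparison survives separating them.

1. Check the conditions. The procedure applies to roughly spherical particles in simple aqueous media, with linear sorption and no more than 10% depletion. Check it first if you move to fibres, films or natural waters.

2. Make sure uptake approaches a plateau. If it is still climbing steadily on day four, keep sampling. Otherwise k and the equilibrium uptake qe can differ between models by orders of magnitude.

3. Fit q = qe[1 − exp(−kt)] as a reference.

4. Fit q = qe − (qe − q0)exp(−kt), with q0 free and (0,0) removed. Keeping the origin leaves most of a large gap. A sizeable q0 and a reduced k signal blending. This is a partial cure, usually coming within about twofold of the next model's k.

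5. Fit the transient even if q0 is small, since blending can still be present. Integrate dq/dt = r0·exp(−t/τ) + k(qe − q)[1 − exp(−t/τ)] from q(0) = 0, where r0 is the initial uptake rate and τ the relaxation time. Expect a closer fit than in step 3. With two extra parameters, that alone proves neither the true k nor a mechanism. The fast phase probably reflects diffusion layers forming within the polymer, but rapid surface binding could produce it too.

6. Compare early and late residuals, and repeat the fits from several starting values. Where the data cannot distinguish the models, give the range.

7. Decide what to report. If both refits leave k little changed and neither fits clearly better, keep the conventional fit. Otherwise, present the fast and slow phases separately. Because even a threefold conventional difference can reverse, rank the beads only when both refits give the same order, and report the order as unresolved when they disagree.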